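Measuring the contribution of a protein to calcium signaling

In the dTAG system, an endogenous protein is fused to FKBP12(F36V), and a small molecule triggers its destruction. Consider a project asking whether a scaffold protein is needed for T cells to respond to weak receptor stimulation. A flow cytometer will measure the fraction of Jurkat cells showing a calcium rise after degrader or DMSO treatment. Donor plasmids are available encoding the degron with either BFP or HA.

Choose the HA donor unless the scaffold must be imaged live. Although BFP makes clones easy to find, it may compromise the scaffold before any degrader is added. If responding to weak stimulation requires nearly full activity, the DMSO sample will already be impaired, and the measured effect will shrink toward zero. A clear degrader effect under strong stimulation would not exclude this.

The remaining procedures follow from the tag. Enrich edited cells by sorting on transient fluorescent Cas9, then clone and genotype them. Set the treatment time by immunoblotting for HA.

Next, assay parental and tagged cells at the intended stimulus, with and without degrader, in at least three biological replicates. For responding fractions P (untreated parent), V (tagged, DMSO) and I (tagged, degrader), the tagging cost is 1 − V/P and the depletion effect is 1 − I/V. Seek a cost near zero and no degrader effect on the parent.

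This preference rests on limited evidence from auxin degrons, and FKBP12 itself can interfere. If V is low and I resembles it, relocate the tag or perturb the scaffold independently.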